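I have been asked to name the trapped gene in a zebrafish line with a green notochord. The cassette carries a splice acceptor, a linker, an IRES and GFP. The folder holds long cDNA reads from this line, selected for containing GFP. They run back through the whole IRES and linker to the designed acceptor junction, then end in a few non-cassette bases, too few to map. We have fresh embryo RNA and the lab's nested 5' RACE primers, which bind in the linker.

A gene name taken from those few terminal bases would be a guess, since so short a sequence matches all over the genome. I need more host sequence, and RACE should supply it.

Will the linker primers work? They fail when a host exon splices to a cryptic acceptor near the reporter, discarding the linker and IRES while the fish still glows. With an uncharacterized transcript, I would prime inside GFP for that reason. Here, though, the reads were selected by GFP, so they could have revealed such a shortcut, and they show the linker intact and the designed junction in use. My primer sites are in the mature message, and I have no reason to order new primers.

I will reverse transcribe from the linker, which also spares the enzyme the structured IRES, then run the outer and inner PCRs and sequence the products. After trimming cassette bases, I will map the remainder and check that it ends at a host splice donor. Genomic flanking PCR should then place the insertion downstream of that exon, correctly oriented.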